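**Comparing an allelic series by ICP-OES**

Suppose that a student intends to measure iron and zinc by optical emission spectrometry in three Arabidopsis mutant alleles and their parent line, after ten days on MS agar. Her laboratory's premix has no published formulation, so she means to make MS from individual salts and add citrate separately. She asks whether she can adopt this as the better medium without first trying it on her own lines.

She cannot, because homemade MS is workable but has not been proven superior. Whichever spectrometer is used, citrate lowers iron in seedlings of this age and can reveal a mutant's otherwise unclear zinc deficit. Her premix might contain it, so switching could change her phenotype.

She should split one homemade batch, add citrate to 0, 50 and 100 µM, adjust each portion to pH 5.7, and grow all four lines on these and on the premix. If the mutant-to-parent metal ratios agree throughout, she can keep the premix. If they move with citrate, she should report the phenotype as conditional on it.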